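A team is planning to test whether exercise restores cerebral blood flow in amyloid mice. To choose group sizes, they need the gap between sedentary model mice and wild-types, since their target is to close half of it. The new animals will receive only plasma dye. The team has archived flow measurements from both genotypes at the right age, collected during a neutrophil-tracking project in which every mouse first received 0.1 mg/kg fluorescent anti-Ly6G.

Let untreated flow be M in the model and C in wild-types. The team needs D = 1 − M/C.

The archive instead contains M(1 + a) and C(1 + w), where a and w are fractional rises caused by the antibody. Its deficit d therefore satisfies 1 − d = (1 − D)(1 + a)/(1 + w), which rearranges to

D = 1 − (1 − d)(1 + w)/(1 + a).

The injection cancels only if the responses are equal, which equal doses do not ensure. Even non-depleting anti-Ly6G can boost flow in amyloid mice, probably by weakening neutrophil adhesion, whereas wild-types have few stalls to clear. Then a exceeds w, and the archive understates the gap.

Evidence for this is scant and varies by laboratory, so the team should measure both rises. They should record age-matched mice before and after injection at the archived dose and timing, using vehicle controls to remove drift. They can then calculate D, propagate its uncertainty and check it against those animals' baseline gap. Without calibration, d remains a post-antibody deficit that probably sets their target too low.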